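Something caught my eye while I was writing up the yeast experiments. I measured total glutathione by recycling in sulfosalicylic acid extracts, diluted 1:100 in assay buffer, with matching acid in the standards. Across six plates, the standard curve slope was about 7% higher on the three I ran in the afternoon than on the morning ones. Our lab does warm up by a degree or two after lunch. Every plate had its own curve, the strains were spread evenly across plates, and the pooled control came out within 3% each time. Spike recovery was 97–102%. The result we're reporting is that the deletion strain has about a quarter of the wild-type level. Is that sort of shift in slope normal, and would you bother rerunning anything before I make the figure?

Yes, that shift is normal, and I wouldn't rerun anything. The recycling assay measures an enzyme rate, so a degree or two of warming can plausibly account for 7%. Standards and samples on each plate speed up together, which is why a curve on every plate corrects for it. Your pooled control and spike recoveries show that the correction worked, and the strains were balanced across plates. Even uncorrected, 7% couldn't explain a fourfold difference.

Go ahead with the figure, using values calculated from each plate's own curve. Show the independent cultures as individual points, with technical wells averaged, and state whether total glutathione is expressed as GSH equivalents. The per-plate calibration, control agreement and 97–102% recovery deserve a sentence in the methods.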